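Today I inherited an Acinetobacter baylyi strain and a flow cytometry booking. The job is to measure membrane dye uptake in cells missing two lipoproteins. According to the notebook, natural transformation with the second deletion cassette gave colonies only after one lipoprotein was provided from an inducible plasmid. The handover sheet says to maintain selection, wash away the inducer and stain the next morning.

Failed transformations don't tell me that the finished strain needs this plasmid, and leaky expression or antibiotic could alter staining. I'll freeze it, passage without antibiotic or inducer, and PCR-check the earliest sensitive colonies. I'll sequence parent, carrier and cured clones, testing any extra mutation by restoring the gene and by disrupting it alone. Then I can measure staining and growth against plasmid-free wild type and singles in plain medium. Viability isn't guaranteed. If only a control cures, or my clones are very sick or suppressor-dependent, I'll deplete and measure residual protein.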